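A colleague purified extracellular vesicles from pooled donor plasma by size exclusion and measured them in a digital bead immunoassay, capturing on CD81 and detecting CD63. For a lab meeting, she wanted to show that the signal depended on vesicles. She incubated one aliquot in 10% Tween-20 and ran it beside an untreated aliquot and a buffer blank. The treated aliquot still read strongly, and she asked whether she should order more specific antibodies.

She should change the control first. Tween-20 at up to 15% can nearly triple this signal, probably by splitting vesicles into fragments that each still carry both proteins. A strong reading therefore does not condemn her antibodies. She should sonicate a detergent-free aliquot for about 20 minutes, keeping it cool, and assay it at the same input as an untreated one. In average enzymes per bead, (sonicated − blank)/(untreated − blank) should approach zero. The evidence is limited and sonicators differ, so she should first check times from 0 to 30 minutes.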